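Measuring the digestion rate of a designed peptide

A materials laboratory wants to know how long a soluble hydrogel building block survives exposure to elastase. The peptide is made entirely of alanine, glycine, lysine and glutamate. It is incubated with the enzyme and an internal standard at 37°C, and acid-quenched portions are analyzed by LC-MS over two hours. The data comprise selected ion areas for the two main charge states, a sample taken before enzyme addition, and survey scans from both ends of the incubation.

The standard treatment follows the unmodified peptide's ions, and its weakness is that any change of mass is scored as digestion. This matters for substrates with easily oxidized residues, above all methionine. Their oxidized forms remain full length and must be measured and included in the uncleaved total.

None of the four amino acids in this building block oxidizes appreciably in such an incubation. The standard treatment is therefore correct, and there are no additional forms to include.

Add the areas of the two charge states and divide by the internal standard area to obtain a ratio, R, at each time. The surviving fraction is R(t)/R(0). Plot its natural logarithm against time. If the points fall along a straight line, the slope is −k and the half-life is ln(2)/k.

As in any digestion assay, confirm from the survey scans that fragments accompany the loss, since peptide can also disappear by sticking to surfaces. If no loss occurs, show that the elastase cleaves a known substrate before describing the material as resistant.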